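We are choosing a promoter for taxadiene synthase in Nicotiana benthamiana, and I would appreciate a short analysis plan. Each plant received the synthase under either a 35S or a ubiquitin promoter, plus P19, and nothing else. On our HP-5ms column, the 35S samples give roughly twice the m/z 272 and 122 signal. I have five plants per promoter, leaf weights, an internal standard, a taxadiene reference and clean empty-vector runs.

These signals arise as compounds leave the column and ionize, so anything coeluting with the same ions adds to the area. That becomes a problem in this plant when overexpressed HMG-CoA reductase raises a native compound resembling taxadiene. You introduced no reductase and changed only the synthase's promoter, so ordinary integration is appropriate. Confirm the peak against your reference, divide its m/z 272 area by the internal standard area and leaf weight, and compare the two groups using plants as replicates. If the difference holds, choose 35S.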